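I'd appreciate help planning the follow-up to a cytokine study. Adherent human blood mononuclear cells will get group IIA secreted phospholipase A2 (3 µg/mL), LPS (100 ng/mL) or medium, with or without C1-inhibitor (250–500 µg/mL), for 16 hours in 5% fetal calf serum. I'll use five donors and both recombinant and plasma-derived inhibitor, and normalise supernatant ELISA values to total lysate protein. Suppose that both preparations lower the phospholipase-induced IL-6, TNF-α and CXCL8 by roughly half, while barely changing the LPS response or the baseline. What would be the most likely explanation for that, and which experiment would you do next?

I'm struck that three cytokines fall together, but only with one stimulus. That places the effect early, at the phospholipase or its contact with cells. Could cell death imitate this? General inhibitor toxicity should also lower the LPS response and baseline. The combination alone would have to kill roughly half the responding cells, and normalising to lysate protein would partly offset their loss. With near-physiological inhibitor concentrations and an enzyme that attacks healthy membranes poorly, I think that's unlikely.

I also wonder whether the inhibitor is neutralising trace endotoxin in the enzyme, an effect that saturating LPS could conceal. That requires contamination to supply at least half the response. The spared LPS response leans against it without excluding it, so I'd include a low LPS dose matched for cytokine output.

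My leading explanation is that C1-inhibitor binds the phospholipase and limits its activity or access to cells. The enzyme is very cationic, the inhibitor is an acidic glycoprotein, and I estimate a ten- to thirtyfold molar excess over roughly 0.2 µM enzyme. Agreement between the two preparations argues against a source-specific contaminant.

I'd next test direct binding by surface plasmon resonance at physiological salt, with buffer-exchanged inhibitors, an acidic control glycoprotein and a reference surface to reveal nonspecific sticking. I'd pair that with a phospholipase activity assay at fixed free calcium. Binding with reduced activity would support direct enzyme inhibition, while binding with preserved activity would send me to test blocked attachment to cell-surface proteoglycans or receptors.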